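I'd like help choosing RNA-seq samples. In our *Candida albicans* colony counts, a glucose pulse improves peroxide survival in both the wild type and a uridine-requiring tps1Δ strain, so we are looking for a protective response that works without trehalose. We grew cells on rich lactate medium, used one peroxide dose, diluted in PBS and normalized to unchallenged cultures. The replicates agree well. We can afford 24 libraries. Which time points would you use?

Each colony in your data comes from a cell that survived two events, the peroxide and the trip through the dilution tubes. For tps1Δ, the second can be lethal, apparently because PBS causes hypoosmotic shock. The response you want to sequence may therefore not exist.

Writing d for the fraction surviving the tubes, your normalized value is true survival × d(challenged) / d(unchallenged). If glucose shifts that ratio, it can look protective in every replicate. Settle this before buying libraries.

First, move to prototrophic strains with matched markers. Trehalose comes from UDP-glucose, so a uridine requirement complicates interpretation.

Second, take each strain with and without glucose, before and after peroxide, and dilute it into PBS, fresh medium and 1 M sorbitol. Hold for 20 minutes, or your longest bench delay, then plate. Express counts relative to medium and look for losses that depend on strain or treatment.

Third, provided recovery is good, adopt sterile 1 M sorbitol for every quench, wash and dilution of both strains. Four tenfold steps from 10⁷ cells/ml give roughly 100 colonies per 100 µl. Plate promptly, adding less diluted samples after stress.

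Fourth, find a lower peroxide dose at which mutant survival could move measurably either way. Repeat the glucose comparison at one dose within each strain.

Fifth, assay trehalose on both sides of the challenge. Glucose alone may leave it undetectable in exponential wild-type cells.

Be prepared for glucose to protect only the wild type, and even to harm the mutant. How much of that reversal depends on diluent, markers or dose is unresolved, and no standard factor can repair your old counts.

If mutant protection persists, sequence both strains, with and without glucose, just before and during the challenge, in triplicate. That makes 24 libraries. If it disappears, redirect the project toward why protection needs Tps1.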